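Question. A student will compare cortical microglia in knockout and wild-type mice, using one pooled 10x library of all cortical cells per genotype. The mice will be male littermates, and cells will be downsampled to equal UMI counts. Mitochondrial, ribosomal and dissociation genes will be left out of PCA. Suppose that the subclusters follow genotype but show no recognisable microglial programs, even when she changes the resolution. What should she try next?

Model answer. Unequal depth is the obvious concern, but downsampling deals with it.

More telling is that each group is processed as a single unit. A technical offset then reaches all its members together, and even a few affected measurements can define a boundary. Here, genes inflated in one library could divide similar microglia, giving the knockout a phenotype that it doesn't have.

She should extend her exclusions to Cmss1, Cdk8, Gm42418 and Malat1. The first two are easily overlooked, yet can rise in every cell type of a mouse library, for reasons not established. To find others, she should contrast the libraries within astrocytes, oligodendrocytes and each remaining major type, flagging consistent shifts with an absolute log2 fold change above 1. Sparing coherent programs, she should take the suspects out of the variable features, retain their counts, and repeat scaling and PCA. If those genes caused the split, the genotypes should now mix.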